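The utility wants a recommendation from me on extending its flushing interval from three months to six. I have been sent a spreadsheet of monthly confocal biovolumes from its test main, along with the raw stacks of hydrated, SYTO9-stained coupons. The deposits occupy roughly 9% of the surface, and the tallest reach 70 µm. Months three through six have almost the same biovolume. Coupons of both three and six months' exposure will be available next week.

A quick approval would treat unchanged fluorescence as unchanged biomass, and could leave several times more cells on the pipe than the utility expects. Deposits this thin and scattered can still contain clusters whose centres never stain, so the measurement misses most when there is most to find.

My first job is to check side views, both XZ and YZ, through the largest clusters from every month. Hollow ones would make the spreadsheet values lower bounds. They would not prove hidden growth, because cavities and light loss also produce darkness, and maximum height is too weak a proxy to settle it.

I will therefore have next week's coupons cut in two. One piece goes to the microscope, and the other is sonicated, scraped and rinsed for total cells, intact cells and intracellular ATP, all expressed per area.

If the older coupons carry more cells and ATP, my flushing advice will rest on that increase. If both ages match and clusters stain throughout, the plateau supports a longer interval. Until then, I will call the evidence inconclusive.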